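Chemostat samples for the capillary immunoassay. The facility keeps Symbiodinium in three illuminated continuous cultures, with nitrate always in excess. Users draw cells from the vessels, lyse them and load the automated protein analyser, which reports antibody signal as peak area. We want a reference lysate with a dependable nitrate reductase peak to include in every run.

1. Move withdrawn cells into nitrogen-free medium for four days. Steady growth on nitrate can leave the enzyme undetectable, so a flat trace from the vessels proves neither instrument failure nor absent assimilation.
2. Add 500 μM nitrate, without ammonium, under about 150 μmol photons per square metre per second. The enzyme accumulates when starved, illuminated cells meet nitrate again.
3. Harvest after three and six hours and lyse immediately, because the protein disappears within hours of nitrate removal.
4. Keep lysate that reproducibly exceeds the starved baseline. Pilot these timings, since strains may differ.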